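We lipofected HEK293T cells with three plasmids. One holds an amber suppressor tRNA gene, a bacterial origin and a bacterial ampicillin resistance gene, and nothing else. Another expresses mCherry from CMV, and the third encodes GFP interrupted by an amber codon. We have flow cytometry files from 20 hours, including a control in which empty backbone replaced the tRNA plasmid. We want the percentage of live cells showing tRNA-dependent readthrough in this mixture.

A cell turns green through either suppression or background leakage, so the observed fraction is approximately the sum of the two when background is small.

That fraction can understate a tRNA's ability severalfold when a strong Pol II cassette shares its plasmid and depresses Pol III output. Here, the tRNA plasmid otherwise carries only bacterial elements, and both fluorescent genes sit on other molecules, so that cause is absent.

Proceed as usual. Gate live single cells, apply one GFP threshold throughout, and calculate readthrough percentage = 100 × (sample green fraction − control green fraction).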